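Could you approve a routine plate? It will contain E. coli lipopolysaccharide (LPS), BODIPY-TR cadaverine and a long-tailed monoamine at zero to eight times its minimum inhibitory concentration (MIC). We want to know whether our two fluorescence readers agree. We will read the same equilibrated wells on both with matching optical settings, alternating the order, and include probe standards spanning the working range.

The large doses of a soap-like compound caught my eye, because materials that cluster can lose signal as you add more. A clumping protein does this in nuclear magnetic resonance, where its core signals vanish and it seems unfolded.

In your assay, fluorescence can fall from about twice the MIC, probably because released probe quenches itself in mixed amine–LPS micelles. That leads to underestimated binding when brightness is taken as a measure of displacement.

You, however, are comparing two measurements of the same well. Any quenching happens in the liquid, and both instruments receive the dimmer light. It may well occur, but it cannot decide whether they agree.

Run the plate as written. Subtract blanks, normalise each reader to the same standard, and plot the paired differences against their means to assess agreement.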